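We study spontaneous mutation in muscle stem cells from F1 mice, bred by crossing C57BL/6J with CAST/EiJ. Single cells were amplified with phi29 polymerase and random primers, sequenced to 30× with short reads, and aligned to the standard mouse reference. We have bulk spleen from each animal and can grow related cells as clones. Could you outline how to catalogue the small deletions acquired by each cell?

Your cross puts heterozygous SNPs near many breakpoints and supplies plenty of known heterozygous deletions. You can therefore phase candidates to expose phi29 chimeras, and test the filter on real events.

Avoid requiring a completely reference-free haplotype. Faulty mapping and clipping make some deletion reads look undeleted, so expect that rule to lose something like 30%. Rescore reads against the junction consensus, then retain sites with at least two deletion reads, at most one conflicting read from the same parent, and no deletion reads from the other parent. Filter for spleen variants, inverted pairs and internal heterozygosity.

Next, remove the extra noise separately for each cell. Divide the number of candidates supported by c reads by the number of positions having c phaseable reads. Model this as k1 plus an error term, k2·exp(−k3(c−2)), without negative parameters. Use the lowest support at which errors, summed upward, make up less than 10% of the total. Reject cells where fitting fails or nothing decays.

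These settings are unproven at your depth. Compare inherited deletion recovery allowing zero versus one conflict, and check precision against unamplified DNA from a related clone.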